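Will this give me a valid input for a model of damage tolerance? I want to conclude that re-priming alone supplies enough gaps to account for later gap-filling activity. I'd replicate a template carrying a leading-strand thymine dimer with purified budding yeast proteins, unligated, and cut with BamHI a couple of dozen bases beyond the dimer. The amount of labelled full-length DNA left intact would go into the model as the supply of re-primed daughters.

Not as planned. Some lagging-strand daughters also survive that cut, so you would overstate the supply and could wrongly find it sufficient. Put the survivors through native and then denaturing electrophoresis. Re-primed daughters yield a stalled strand and a restart strand, while the contaminants yield Okazaki fragments. Check that the former pair disappears without the lesion and, separately, without Mcm10. Then quantify only the restart strands, correcting their label for length. Gaps too short to cover the site are lost, so enter that value in your model as a lower bound.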